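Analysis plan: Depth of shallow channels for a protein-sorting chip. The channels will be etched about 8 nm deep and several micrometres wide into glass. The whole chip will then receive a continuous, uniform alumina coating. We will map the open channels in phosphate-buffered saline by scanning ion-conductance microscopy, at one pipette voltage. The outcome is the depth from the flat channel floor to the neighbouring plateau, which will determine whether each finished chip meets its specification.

Depth will be taken directly as the plateau height minus the floor height, at the single chosen voltage. Each image will first be levelled using plateau regions only. We will select flat areas well clear of the walls, take the median height of each, and repeat the subtraction at several positions along each channel. Voltage and current setpoint will stay fixed throughout an image.

Nanometre steps measured this way can depend on bias when the upper and lower surfaces differ in charge. Gel-phase lipid bilayers on bare mica behave like that, and averaging opposite polarities does not recover their thickness. On these chips, however, both floor and plateau present the same alumina to the same solution. The pipette therefore stands equally far from both, and that distance drops out of the subtraction, however it depends on charge.

No polarity reversal or charge correction is needed. We will report the mean depth and its spread for each chip, and accept those that fall within the specification.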